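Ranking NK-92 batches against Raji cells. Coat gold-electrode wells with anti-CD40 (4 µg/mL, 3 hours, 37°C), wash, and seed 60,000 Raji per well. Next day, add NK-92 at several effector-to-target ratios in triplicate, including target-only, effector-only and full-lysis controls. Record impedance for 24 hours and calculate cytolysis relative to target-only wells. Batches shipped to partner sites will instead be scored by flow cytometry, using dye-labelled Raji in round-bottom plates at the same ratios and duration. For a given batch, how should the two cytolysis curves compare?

Both assays follow the loss of Raji cells relative to target-only wells. Impedance falls as tethered targets die and release from the electrodes, while flow cytometry counts the labelled targets that remain alive. NK-92 cells adhere poorly and contribute little impedance, and the effector-only wells allow that contribution to be subtracted.

The tether deserves a thought, since Raji cells normally float and CD40 is a signalling receptor. To distort potency, it would have to recruit an extra killing mechanism, shelter the targets or substantially change their susceptibility. Antibody-dependent killing is not a route here, because standard NK-92 cells lack CD16. Access remains good, because effectors settle directly onto the exposed target layer, much as they settle among the targets in a round-bottom well. CD40 engagement can raise adhesion molecules, Fas and survival signals, but Raji cells already carry abundant adhesion and costimulatory ligands, and NK-92 cells kill mainly through perforin and granzymes. Any shift should therefore be modest beside the effect of changing the effector-to-target ratio severalfold. Every batch also meets the same tethered targets, so there is little reason for the tether to reorder them.

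In both formats, cytolysis should rise with time and with effector number, approaching a plateau at the highest ratios. Impedance gives a continuous trace and flow gives individual time points, so the comparison should be made at matching times and ratios. Individual percentages may differ somewhat, particularly early on, because detachment and loss of viability are not simultaneous.

For a given batch, the two cytolysis curves should agree closely in shape and dose dependence, with broadly similar killing at 24 hours. A batch that is clearly strong or weak by impedance should score the same way at the partner sites.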